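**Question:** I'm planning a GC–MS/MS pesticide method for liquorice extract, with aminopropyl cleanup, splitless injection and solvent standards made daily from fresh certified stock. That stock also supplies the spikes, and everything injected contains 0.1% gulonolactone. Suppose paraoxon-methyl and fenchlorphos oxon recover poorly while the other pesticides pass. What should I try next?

**Best answer:** A bad stock would be most people's guess, but sharing it between spikes and standards cancels that error. Only the spikes carry sample residue into the instrument, however, and such residue can silence a target that is really there. Similarly, impure DNA from blood cultures can yield little nanopore sequence, probably because carried-over contaminants disable the pores.

Liquorice constituents might thus mimic a cleanup loss and send you through cartridges needlessly. In another herbal preparation, these oxons can read roughly 50% low rather than high, possibly because gulonolactone interacts with matrix, even as it helps other pesticides.

To test liquorice, run solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) in triplicate, with and without protectant, subtracting unspiked responses. Low C/B means changing the preparation. Low B/A means trying protectant-free injection or matrix-matched standards, then requiring 70–120% from a new spike at your limit.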